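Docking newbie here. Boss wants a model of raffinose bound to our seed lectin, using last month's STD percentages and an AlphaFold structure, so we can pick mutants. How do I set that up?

Dock into the site known from related lectins, then use the STD data to choose among poses.

1. Superimpose a sugar-bound homologue on your AlphaFold model. Check the site's confidence scores and side chains, and copy in conserved metals, which legume lectins need.
2. Get 3D raffinose from PubChem, check the ring shapes, and prepare both molecules with Meeko or AutoDockTools.
3. Run Vina-Carb or AutoDock Vina with a 25 Å box and exhaustiveness 32, keeping 20 poses. Redock the homologue's sugar first, aiming for under 2 Å RMSD.
4. Favour poses placing the strongest STD protons nearest protein protons. The percentages aren't distances, but RedMat can score the agreement. Allow silent sugars to touch the protein, since STD can miss contacts through hydroxyls or overlapped protons. If only galactose shows, check whether it suffices by comparing raffinose, methyl alpha-galactoside and a linkage isomer by STD.
5. Choose four to six recurring contact residues for alanine mutants, sparing metal ligands, and add a distant surface control. Check that inactive mutants still fold.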